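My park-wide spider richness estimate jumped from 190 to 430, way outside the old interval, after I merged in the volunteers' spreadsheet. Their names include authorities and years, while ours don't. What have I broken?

Almost certainly the same species are being counted under two names. Software treats "Araneus diadematus" and "Araneus diadematus Clerck, 1757" as different species. Variations in brackets and commas split them further, creating false singletons that inflate the estimate. Sort the unique names alphabetically and you should see the duplicates side by side.

Go back to the unmerged files, keep the original names in their own column, and make a clean genus and species column in both. The GBIF name parser or species matching tool will handle authorities more safely than keeping the first two words, which trips over subgenera and "cf.". Trim stray spaces, then check against the World Spider Catalog for synonyms and misspellings. Merge again, sum the counts by accepted name, and confirm that the total number of spiders is unchanged.

Before refitting, rerun your own records alone to confirm that you still get 190, and read through the species found only by the volunteers. Exclude juveniles and "sp." entries that could belong to species already listed, and ask for specimens or photographs of surprising records.

Some increase may remain if they searched other habitats or used other methods. If they recorded only presences or interesting finds, keep their records for the park checklist and estimate richness from your standardised samples alone.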